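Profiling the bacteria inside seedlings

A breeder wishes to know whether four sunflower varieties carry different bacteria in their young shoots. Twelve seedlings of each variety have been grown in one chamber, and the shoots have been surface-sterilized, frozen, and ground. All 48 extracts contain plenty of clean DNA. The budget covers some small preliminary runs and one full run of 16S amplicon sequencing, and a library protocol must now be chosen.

Sequence a pilot of the tissue before committing the collection. Shoot DNA is overwhelmingly plant, and general 16S primers also copy chloroplast and mitochondrial rRNA genes, which can take nearly every read.

For the pilot, use the chloroplast-discriminating V5–V7 primers 799F/1193R and excise the bacterial band from a gel, leaving the longer mitochondrial product. Classify the reads, since chloroplast and bacterial products look alike on gels, and calculate f = bacterial reads / total reads. Laboratories have mixed results: host reads may almost vanish or remain above nine in ten. If they are low, keep this protocol and go to step 5.

1. Obtain sunflower small-subunit rRNA sequences for whichever organelles appeared, sequencing the varieties if necessary. Align them with the primers and diverse bacteria, including expected residents.

2. Design blocking oligos that match the organelles exactly and bacteria poorly. Each needs a 3′ C3 spacer to prevent extension and should melt above the primers. It need not overlap a primer site.

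3. Add the blockers to the first PCR, using 0.2 µM of each primer and about 25 ng of DNA in a 25 µL high-fidelity reaction. Start at a five- to tenfold excess over primer, and tune concentration and annealing temperature together. Bead-clean, size-select, and index.

4. Sequence about three extracts with and without blockers, plus a blank, and recalculate f. Blocking both organelles can raise a tiny share roughly twentyfold, while a mitochondrial blocker alone may suffice where chloroplasts are already excluded. Evidence on bias is limited, so compare the pairs at equal depth with weighted UniFrac and PERMANOVA, and look for lost taxa.

5. Find the bacterial depth D where rarefaction curves flatten. Budget at least D/f quality-filtered reads per sample, using the lowest f.

Keep one region and protocol for all varieties, because primer choice strongly affects apparent composition.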